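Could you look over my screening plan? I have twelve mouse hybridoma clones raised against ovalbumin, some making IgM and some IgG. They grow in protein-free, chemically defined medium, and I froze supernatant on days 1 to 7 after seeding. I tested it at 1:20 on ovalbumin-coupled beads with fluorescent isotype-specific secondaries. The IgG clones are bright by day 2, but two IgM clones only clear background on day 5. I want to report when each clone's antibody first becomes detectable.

Most people would first set a cutoff from negative samples and take the first day above it. Here that is the right approach.

It can mislead with fresh or promptly frozen serum, where active complement probably covers bead-bound antibody and blocks the secondary. Weak IgM then appears late, and the remedy is to heat the serum at 56°C for 30 minutes and compare it with heated negatives. Labs report mixed results on that, so check heated against unheated aliquots if you ever test the donor mice.

Your cells grow in protein-free medium, so there is no serum to supply complement. Leave the supernatants unheated.

Run supernatants from unrelated hybridomas of matching isotype as negatives, and set each cutoff at their mean plus three standard deviations. Confirm that antigen-free beads stay near background. Then report the first day each clone exceeds its cutoff, stating the dilution. Your two late clones may simply grow slowly, secrete less or bind weakly, so record cell counts alongside the signals.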